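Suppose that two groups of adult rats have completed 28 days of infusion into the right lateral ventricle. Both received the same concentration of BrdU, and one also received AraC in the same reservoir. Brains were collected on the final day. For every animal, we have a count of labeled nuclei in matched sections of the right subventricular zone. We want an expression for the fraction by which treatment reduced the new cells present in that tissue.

The usual approach divides the treated mean by the control mean, and its weakness is that it assumes the infusion reached the progenitors. To see where that matters, let N be the number of new cells normally present and p the fraction labeled and counted. The expected control count is C = pN. If AraC reduces new cells by a fraction k, and p is unchanged, the treated count is T = pN(1 − k). Dividing gives k = 1 − T/C.

In a lateral structure such as the medial amygdala, ventricular delivery can leave p near zero, making the ratio unstable. It can also leave k near zero through lack of exposure. Such targets need systemic labeling and independent confirmation that AraC acts there.

These counts, however, come from the subventricular zone, which lines the very ventricle infused. Its progenitors are exposed to both drugs, so the assumption holds. Average the counts across animals in each group, calculate 1 − T/C, and report it with a confidence interval. No change of route is needed.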